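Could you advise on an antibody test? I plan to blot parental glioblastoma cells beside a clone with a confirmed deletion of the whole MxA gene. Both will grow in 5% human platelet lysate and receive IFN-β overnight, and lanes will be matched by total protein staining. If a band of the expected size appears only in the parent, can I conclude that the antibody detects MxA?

Unequal loading would be the usual objection, but your stain deals with that. You are also adding a stimulus to a medium that can provide one, which makes trouble whenever the answer rests on the size of the added effect. Platelet lysate can activate interferon signalling and MxA expression in glioblastoma cells, so an induction assay would call for a move to fetal bovine serum and a baseline comparison.

Your comparison, however, is between cells with and without the gene. Whether lysate or added interferon induced the parent's MxA is immaterial, and neither can produce it in the clone. That result would support the antibody's specificity on blots. Keep your medium and run the test as written.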